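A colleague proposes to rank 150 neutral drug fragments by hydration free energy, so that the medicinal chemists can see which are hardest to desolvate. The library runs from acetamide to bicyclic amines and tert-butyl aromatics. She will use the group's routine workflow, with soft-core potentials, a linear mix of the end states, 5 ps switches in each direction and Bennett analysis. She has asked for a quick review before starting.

The soft cores and two-way analysis should stay, but the linear mix should go. For hydration on this timescale, enveloping distribution sampling (EDS) with a negative smoothness parameter wastes less work in nearly all cases. Linear mixing can add some 2 kJ/mol of error, enough to reorder neighboring fragments. Most of the saving lies in forming the cavity, so the bicyclic and tert-butyl compounds should benefit more than acetamide.

Her snapshot runs can supply the inputs, which are the average μ and standard deviation σ of U_B−U_A with the fragment off (A) and on (B). A custom integrator can then apply U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. The offset travels between the averages as E = (1−λ)μ_A + λμ_B. The smoothness scales inversely with the energy range as s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), with α = −10 to begin. Each fragment's μ_B must be added to its A-to-B result before sorting.

I recommend ranking the library with EDS at 5 ps and treating gaps below about 4 kJ/mol as ties. She should settle important ties at 10 ps, where either coupling will do.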